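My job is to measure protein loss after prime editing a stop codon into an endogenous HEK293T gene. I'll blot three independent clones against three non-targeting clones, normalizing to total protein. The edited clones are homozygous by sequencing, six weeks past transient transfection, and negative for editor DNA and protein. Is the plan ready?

A clonal oddity is the usual concern, but three independent lines per group guard against that.

The controls never had an editor at this gene, which gives me pause, because an agent's mere occupancy can be mistaken for its intended action. In freshly transfected reporter cells, targeted nickase can lower protein without editing or changing mRNA. That setting calls for sequencing and a same-pegRNA control with nickase lacking reverse transcriptase.

The background depends on having the enzyme around, though, and these cells no longer contain it. Their genotype is also already known, so I won't be inferring it from band intensity.

I'll go ahead as written, loading equal amounts of all six lysates and reporting normalized protein in the edited clones relative to the controls.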